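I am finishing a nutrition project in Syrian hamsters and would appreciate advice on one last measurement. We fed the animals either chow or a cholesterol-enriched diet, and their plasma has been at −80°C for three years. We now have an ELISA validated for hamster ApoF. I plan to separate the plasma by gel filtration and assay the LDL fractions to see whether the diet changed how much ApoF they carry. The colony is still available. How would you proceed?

Plan to measure ApoF well beyond the LDL fractions. In human plasma, prolonged storage at −80°C moves most LDL-bound ApoF into a new peak near 96 kDa, while the 470 kDa HDL-associated pool appears unchanged. If hamster plasma behaves similarly, LDL-only readings could erase a diet effect. The human evidence is thin, so check that it carries over.

1. Run archived and fresh plasma from each diet on size-calibrated columns, locating LDL by cholesterol.
2. Assay ApoF continuously from before LDL until past albumin. Split the peaks at their valleys and sum concentration times volume in each.
3. Look for a peak near 96 kDa that occurs only in the archive, alongside depleted LDL ApoF and a comparable HDL-associated pool. Confirm that total recovery is about 90% or better.
4. If that pattern holds, calculate **(LDL-peak ApoF + new-peak ApoF) / plasma volume loaded**, excluding the HDL-associated pool. Compare diets using these reconstructed values.

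If fresh hamster plasma already contains the small peak, you cannot assign all of it to LDL. In that case, compare the diets using fresh samples.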